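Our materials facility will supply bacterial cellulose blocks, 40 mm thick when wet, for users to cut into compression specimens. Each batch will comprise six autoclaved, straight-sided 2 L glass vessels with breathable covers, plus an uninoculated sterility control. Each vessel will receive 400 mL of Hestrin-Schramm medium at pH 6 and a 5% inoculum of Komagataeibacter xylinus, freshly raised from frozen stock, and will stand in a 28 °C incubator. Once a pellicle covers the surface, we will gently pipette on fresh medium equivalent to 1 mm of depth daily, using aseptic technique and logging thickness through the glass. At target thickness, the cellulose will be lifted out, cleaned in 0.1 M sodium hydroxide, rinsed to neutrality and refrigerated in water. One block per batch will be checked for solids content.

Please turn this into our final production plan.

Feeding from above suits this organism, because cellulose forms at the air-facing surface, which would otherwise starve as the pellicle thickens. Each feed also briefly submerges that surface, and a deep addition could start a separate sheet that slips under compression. A millimetre sounds safe, but what keeps the old surface that close to the air? The pellicle merely floats, and cellulose is denser than the medium, so it could settle and let successive feeds collect above it. Whether such small feeds really do this cannot be calculated from the plan. The little experimental evidence available indicates that they tend to, leaving a new unbonded sheet every few days, and that anchoring the first pellicle prevents it.

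Before autoclaving, hang stainless steel mesh with roughly 1 mm openings rigidly from each rim, level with the starting liquid surface, so that cellulose grows into it. That aperture is an approximate working value, and much finer mesh gives no grip. Inoculate and feed as planned, allowing about seven weeks, and check attachment if liquid gaps appear.

At 40 mm, peel off the blocks, clean and rinse them. Cut the solids block vertically to confirm that its layers cannot slide apart, then refrigerate the rest.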